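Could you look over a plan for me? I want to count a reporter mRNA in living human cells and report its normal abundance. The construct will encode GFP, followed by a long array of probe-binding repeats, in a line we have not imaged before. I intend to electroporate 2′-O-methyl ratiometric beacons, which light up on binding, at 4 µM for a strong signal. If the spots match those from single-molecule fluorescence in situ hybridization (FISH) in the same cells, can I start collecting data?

Not yet, because both methods count the same RNA pool and will agree even if loading has enlarged it. In HT1080 cells with a 96-site GFP reporter, electroporating 1.6–4.8 µM beacon raises reporter mRNA and protein at 24 hours. A similar reporter in Chinese hamster ovary cells shows no rise, so yours needs its own test.

First, titrate 0.05–4.8 µM, fix at 5 hours and run FISH against the coding region. Match spots in three dimensions, and calculate the matched fraction of each kind. Your working dose is the lowest at which matching plateaus.

Next, electroporate triplicates with no probe, the working dose and 4.8 µM, using identical pulses. Measure reporter mRNA by quantitative RT-PCR at your imaging time and at 24 hours. This comparison tells you whether the abundance is normal.

Keep the working dose if it leaves expression unchanged. Otherwise, lower it and repeat both tests. If no dose passes both, count by FISH in beacon-free cells.

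"Does anyone know why a probe would push expression up?"

The cause is unsettled. Bound beacons might stabilize the RNA, or a heavy probe load might act without binding. The no-probe comparison catches either, so run it and let it decide your dose.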